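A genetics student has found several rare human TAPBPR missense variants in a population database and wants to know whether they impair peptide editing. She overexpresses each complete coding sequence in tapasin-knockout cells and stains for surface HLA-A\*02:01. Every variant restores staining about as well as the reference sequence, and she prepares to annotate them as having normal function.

**Does this establish normal editing?** No. With its native anchor and tail, even the TN6 mutant rescues, although it cannot bind folded MHC-I. It probably still chaperones nascent molecules.

**What should she change?** She should attach each luminal domain to the HLA-G transmembrane domain. The fusion reaches the surface, and its rescue reflects the engagement of folded MHC-I that editing requires.

**How can she validate that change?** She should compute (TN6 − vector)/(wild type − vector) in both formats, expecting a high native score and a fusion score near zero. Continued rescue by fused TN6 rules out an editing interpretation.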